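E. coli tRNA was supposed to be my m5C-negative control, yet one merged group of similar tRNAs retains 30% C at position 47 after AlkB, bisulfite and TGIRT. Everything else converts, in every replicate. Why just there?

The likeliest explanation is acp3U, a bulky modified uridine found at position 47 in several E. coli tRNAs, including Phe, Lys, Ile and elongator Met. AlkB does not remove it, and TGIRT can misread it, putting C in the reads even though bisulfite had no cytosine to convert. If your merged group contains both C47 and U47 members and its reference shows C, those errors get scored as m5C in every replicate. A simple C/U mixture would not do this, because both should read as T after conversion.

I'd consider three causes, in this order:

- For acp3U misreading, check the individual genes and their MODOMICS entries, then realign with the members separated. Assign reads using differences outside position 47, because a misread U looks like the C47 variant. The C reads should belong to members encoding T47, often with other mismatches, deletions or RT stops. Fix it by masking positions where any expressed member lacks a genomic C.
- Local misalignment could shift a base into that column, especially with different variable loop lengths or deletions around m7G46. Inspect the reads for nearby gaps, and split the group if you find them.
- A real C could be protected by structure, although this is less likely when its neighbours convert. If the signal belongs to a C47 member, repeat with stronger denaturation, which should reduce it.

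The quickest check is that realignment, ideally alongside an AlkB-treated library without bisulfite. If reads from a T47 gene already show C there, often enough to explain your 30%, the signal is not bisulfite resistance. If the members are inseparable, look at groups encoding only T47. Count all four bases and deletions, since a C/(C+T) table hides the telltale errors. Should you need proof that it is acp3U, RNA from a tapT (yfiP) deletion strain lacks acp3U47 and should lose the signal.

E. coli tRNA has no known m5C, so your control is still good, and conversion elsewhere says the chemistry worked. Exclude this position from the conversion estimate and apply the same filter to your experimental samples, since eukaryotic tRNAs also carry acp3U, in the D loop at 20, 20a and 20b.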